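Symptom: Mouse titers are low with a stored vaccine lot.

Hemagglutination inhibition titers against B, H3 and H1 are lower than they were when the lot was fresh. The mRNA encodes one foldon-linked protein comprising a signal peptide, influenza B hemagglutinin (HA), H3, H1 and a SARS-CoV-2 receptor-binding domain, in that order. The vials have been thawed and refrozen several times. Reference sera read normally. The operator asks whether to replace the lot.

Action: Treat this as probable storage damage. Antigen order becomes a suspect when another domain precedes B HA in a fusion, which can depress titers against B and sometimes its neighbor despite foldons and long linkers. Here B HA already follows the signal peptide and the extra antigen comes last, so keep the design. Freezing and thawing can damage lipid nanoparticles and reduce delivery. Check RNA integrity, encapsulation, particle size and expression in cells against fresh material. Replace the lot if it fails, and store the replacement in single-use aliquots.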